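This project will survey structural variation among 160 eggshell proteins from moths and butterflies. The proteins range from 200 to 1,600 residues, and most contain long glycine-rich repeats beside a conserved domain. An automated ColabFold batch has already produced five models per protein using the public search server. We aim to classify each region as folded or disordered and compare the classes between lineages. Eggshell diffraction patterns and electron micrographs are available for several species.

No repeat will be classified from the batch output until its alignment depth has been checked. The server's MMseqs2 search can leave low-complexity regions nearly unaligned, and AlphaFold2 then tends to return coil. Differences in search success could thus appear as differences between lineages. Agreement among models offers no protection when they share an alignment.

**Depth assessment.** We will count non-gap sequences at every position and summarise repeats separately from conserved domains, since a total count can conceal an uncovered region. Proteins with deep coverage throughout will retain their existing predictions.

**Second search.** Every protein with shallow repeats will be searched with Jackhmmer, which can increase the number of sequences several hundredfold. Long proteins will be split between domains into fragments below about 1,000 residues, with no masking. Hits from UniRef90, small BFD and MGnify will be merged and filtered at provisional minimums of 50% query coverage and 20% identity. We will reduce the coverage threshold wherever it excludes homologues of a short adjoining domain. The two depth profiles will then be compared to establish whether the repeats gained sequences.

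**Prediction.** Each fragment will receive five Amber-relaxed models with eight ensemble passes, set separately from recycles. Topology will be compared across models, independent runs and other repeat domains in the same protein.

**Classification.** Coil that becomes a recurring fold will be recorded as an alignment-dependent candidate, including at pLDDT near 50. Coil with deep coverage will be recorded as probably disordered. Regions that stay shallow or fold inconsistently will remain unresolved. Depth and pLDDT will be reported by domain for both searches.

**Validation.** Jackhmmer has not been shown to be generally more accurate. Its additional hits may reflect composition alone, and AlphaFold2 can impose solenoids on repeats. We will therefore compare candidates with measured eggshell diffraction and fibril dimensions where possible, and will draw no conclusions from atomic details.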